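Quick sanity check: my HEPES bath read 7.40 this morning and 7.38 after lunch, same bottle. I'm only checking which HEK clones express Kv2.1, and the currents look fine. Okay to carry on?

Yes, carry on. A shift of 0.02 is within ordinary meter error, and HEPES drops about that much on warming by a degree or two. It won't affect which clones you call positive for Kv2.1, so there's no need to adjust or remake the bath.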